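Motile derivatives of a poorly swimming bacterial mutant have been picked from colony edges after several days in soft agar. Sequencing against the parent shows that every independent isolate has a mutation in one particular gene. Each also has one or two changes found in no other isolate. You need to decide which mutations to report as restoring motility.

The recurrent gene may reflect adaptation to soft agar, which can select faster spreaders even in wild type. Take at least two independent wild-type colonies through identical selection, then sequence their purified edge isolates and unselected parent. Treat genes newly mutated in both backgrounds as probable assay adaptations. Group the mutant-specific changes by pathway, since suppressors may scatter across genes. Two controls can miss an adaptation, so check doubtful genes in more. Evidence across species is thin, so rebuild both kinds of mutation, separately and together, in the original mutant before assigning credit.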